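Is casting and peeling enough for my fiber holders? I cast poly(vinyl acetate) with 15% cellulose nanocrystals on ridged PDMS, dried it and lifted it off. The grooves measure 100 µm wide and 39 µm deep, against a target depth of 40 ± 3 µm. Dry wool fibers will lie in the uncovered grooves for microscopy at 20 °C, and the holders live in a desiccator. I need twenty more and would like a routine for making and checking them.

**Best answer:** Yes, keep casting, drying and peeling, and trust your profilometry.

This composite does need more work when it is made into enclosed channels by soaking and thermal bonding. Water and warmth soften it, and plain castings retain only about a quarter to half of their depth. In that case you would press the dried film on its mold at 90 °C for an hour before removal. For an implant, you would also keep the width near 50 µm so that the soft roof does not stick to the floor.

Your grooves stay uncovered, dry and at room temperature. They never go through the treatment that flattens them, and they have no roof to collapse. The shape you measure is the shape you will use. Pressing would tend to make them shallower, which could take you out of tolerance.

Here is a routine for the batch.

1. Clean and inspect the PDMS mold, since casting copies dust and damage along with the ridges.
2. Level the mold in a fume hood and pour the same volume of dimethylformamide dispersion each time, so that the holders have similar thicknesses.
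3. Dry under vacuum at 60 °C for one week to remove the solvent.
4. Let everything cool, then flex the mold gently away from the film. Bending the mold spares the more brittle casting.
5. Lay each holder flat and scan across the grooves near both ends and in the middle. Take the depth as the difference between the groove floor and the neighboring surface.
6. Accept holders that read 37–43 µm throughout. Your present 39 µm piece meets that target, and its reading needs no correction.
7. Seat a fiber to confirm the fit under the microscope, then return the holders to the desiccator.

The 100 µm width can stay as it is, and there is no need to sacrifice holders for cross-sections.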